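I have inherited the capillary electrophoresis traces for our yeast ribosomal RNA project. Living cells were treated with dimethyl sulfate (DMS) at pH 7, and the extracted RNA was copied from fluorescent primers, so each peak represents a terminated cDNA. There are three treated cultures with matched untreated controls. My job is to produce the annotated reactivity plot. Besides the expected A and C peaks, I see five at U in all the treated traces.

A capillary reads the same stops as a gel, and this RNA came from cells, so those five could be pseudouridines, which seem more DMS-reactive than uridine. Plotting only A and C would hide them, and labeling them structural would be premature. I'll plot them separately and consult known modification sites. Since labs disagree about this association, I need my own test: treat RNA that never saw DMS with the carbodiimide CMCT, reverse ordinary adducts with alkali, and look for stops missing without CMCT. Meanwhile, my annotation is "possible pseudouridine, alternatively local environment."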